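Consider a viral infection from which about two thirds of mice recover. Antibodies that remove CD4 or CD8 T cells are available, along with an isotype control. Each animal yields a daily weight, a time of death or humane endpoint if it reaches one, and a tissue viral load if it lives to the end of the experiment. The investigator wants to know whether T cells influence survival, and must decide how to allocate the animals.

The allocation follows from what determines each group's survival. Let S0 be the surviving proportion of controls. Removing CD4 cells gives S4 = S0 + a, and removing CD8 cells gives S8 = S0 + b. Removing both gives SB = S0 + a + b + I, where I is the interaction.

Comparing double depletion with control therefore measures only a + b + I. T cells can injure tissue and restrain each other, so a partial response may be worse than none. In that case a positive I offsets negative values of a and b, and doubly depleted mice can resemble controls while surviving significantly better than mice lacking either subset. Four unknowns require four groups.

1. Run isotype, anti-CD4, anti-CD8 and both antibodies concurrently.
2. Size the groups to detect a and b. From two thirds survival, 80% power with three corrected comparisons takes roughly 25 per group for a fall to one fifth, or 70–80 for a fall to two fifths.
3. Maintain depletion through recovery. In spare animals, confirm it in the affected organ and check that the untargeted subset is preserved.
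4. Weigh daily and measure tissue virus at about three weeks, remembering that this samples only survivors.
5. Test each depletion against control by log-rank at 0.05/3. Compare double with single depletions, also with correction.
6. Rearrange to obtain I = SB − S4 − S8 + S0. Independent variances add, so its standard error is approximately √[Σ S(1−S)/n].
7. Continue if any depletion shifts survival either way. If only weight recovery or clearance changes, study disease resolution. Stop only when all three confidence intervals exclude worthwhile effects.

Evidence for reversal comes from one immunodeficient model, and in others double depletion can be the most harmful treatment. Check your own pattern across all three readouts. If it reverses, replicate it and measure tissue injury, virus, early IgG and interferon gamma before proposing a mechanism.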